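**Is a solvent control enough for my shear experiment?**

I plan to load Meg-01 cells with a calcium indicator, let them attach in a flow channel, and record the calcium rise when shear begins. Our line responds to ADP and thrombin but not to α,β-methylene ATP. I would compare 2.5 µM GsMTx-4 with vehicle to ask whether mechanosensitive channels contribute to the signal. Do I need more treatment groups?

**Best answer**

Your two groups are enough.

The usual reason for adding more comes from platelet work. GsMTx-4 lowers calcium responses through the ATP-gated channel P2X1 by about 40% in washed human platelets, and P2X1 helps build thrombi in flowing blood. Part of the peptide's effect on thrombi might therefore come through P2X1. People who want to show action beyond that channel add an arm with its antagonist NF449 and another with both drugs.

The deciding detail in your post is that your cells do not respond to α,β-methylene ATP, the agonist used to test P2X1. They have no functional P2X1 for the peptide to inhibit, so NF449 would double your work to exclude a pathway that is already absent.

Use cells from the same passage for both groups, match the solvent and incubation time, and apply the same shear. For each independent preparation, calculate (vehicle response − GsMTx-4 response)/vehicle response. Report that as the GsMTx-4-sensitive fraction of the shear response, mention the lack of an α,β-methylene ATP response in your methods, and go ahead.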